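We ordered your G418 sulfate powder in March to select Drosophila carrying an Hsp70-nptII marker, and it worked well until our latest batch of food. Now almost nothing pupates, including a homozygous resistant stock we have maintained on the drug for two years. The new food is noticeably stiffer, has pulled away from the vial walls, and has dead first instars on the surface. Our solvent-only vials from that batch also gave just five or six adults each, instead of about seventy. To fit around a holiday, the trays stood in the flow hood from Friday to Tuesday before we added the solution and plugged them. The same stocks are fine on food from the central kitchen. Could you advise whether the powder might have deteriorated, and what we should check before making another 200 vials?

The powder is unlikely to be at fault, because your solvent-only vials failed too, and degraded G418 would let sensitive flies survive. The food almost certainly dried out during four days in the hood. That explains the stiffness, shrinkage and dead first instars, which cannot burrow into hard food. Water loss would also raise the effective drug concentration.

We suggest discarding the batch and doing the following before scaling up:

- Check the cooking record for excess agar, too little water or a preservative error.
- Make a small fresh batch, mixing in G418 at your usual dose below about 55°C. Plug the vials once cool and free of surface moisture, usually within a few hours.
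- Test resistant and sensitive flies on drug and solvent-only food, with three vials each. Include central kitchen food with and without the same G418 solution.

Larvae should be burrowing within two or three days and pupating in about a week. Go ahead when only the sensitive flies on G418 fail. If fresh solvent-only food still fails, suspect the ingredients or solvent and use kitchen food meanwhile. If resistant flies die only on G418, remake the solution, check the dilution and send us the lot number if it persists.

Over future holidays, store vials plugged and bagged at 4°C. For now, keep a backup of your resistant stock on kitchen food.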